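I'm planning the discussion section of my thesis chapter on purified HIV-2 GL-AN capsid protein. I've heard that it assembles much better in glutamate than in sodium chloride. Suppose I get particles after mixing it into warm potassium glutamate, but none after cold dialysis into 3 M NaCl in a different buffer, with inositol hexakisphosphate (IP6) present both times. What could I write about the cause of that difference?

I need to change the anion alone before blaming it for that particular failure. This protein's assembly does depend on the anion: with IP6, it starts within minutes in about 1 M glutamate, while matched NaCl gives little or nothing. But my two preparations would also differ in temperature, buffer and mixing, among other things.

For that pair I could write, "The anion is a likely reason that dialysis gave no particles, although other differences between the procedures may have contributed."

Labs differ in their results, so a firmer sentence should rest on my own batch. I'll divide it among 1 M sodium glutamate, 1 M NaCl and 3 M NaCl. Each reaction gets 200 µM protein, 1 mM IP6 and 50 mM potassium HEPES at pH 7.0, with identical mixing and an hour at 37 °C. I'll record absorbance at 350 nm and use electron microscopy to distinguish particles from aggregates.

Particles only in glutamate would let me credit the anion in that comparison. Particles in 3 M NaCl too would show that concentrated chloride can work. I'll run these before drafting the paragraph.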